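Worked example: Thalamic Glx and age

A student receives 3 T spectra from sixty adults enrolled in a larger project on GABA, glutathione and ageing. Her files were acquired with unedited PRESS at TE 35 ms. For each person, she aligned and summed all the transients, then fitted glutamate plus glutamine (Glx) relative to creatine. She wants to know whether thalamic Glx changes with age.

A hasty verdict that summed spectra give unreliable Glx would discard a suitable measurement. That concern belongs to GABA/glutathione-edited HERMES at TE 80 ms. There, the sum spectrum uses every transient without subtraction, yet its Glx generally has a higher coefficient of variation among adults than Glx from the GABA difference spectrum, and it may vary with linewidth. Neither estimate dependably puts people in the same order as short-TE PRESS, so no scaling factor makes them replacements. Laboratories have not all found this pattern, and HERMES users should test it against paired PRESS scans.

This student's acquisition, however, was unedited PRESS at 35 ms. Summing its transients is ordinary signal averaging, and it yields the very measurement that is preferred for Glx. There is no edited difference spectrum to choose.

She should therefore proceed normally. She applies her usual quality criteria, regresses the Glx ratio on age with her planned covariates, and reports the slope with its confidence interval. As with any creatine ratio, she notes that the denominator may also change with age.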